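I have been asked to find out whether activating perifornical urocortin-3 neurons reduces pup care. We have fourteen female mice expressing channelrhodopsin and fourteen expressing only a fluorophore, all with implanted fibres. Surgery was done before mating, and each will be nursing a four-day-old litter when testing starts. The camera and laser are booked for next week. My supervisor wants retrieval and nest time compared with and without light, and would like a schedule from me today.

Most people would record a baseline and then compare sessions with and without light. Is there any reason not to?

That plan can fail in virgin females that have never met pups. One unstimulated encounter can establish parenting that stimulating these neurons no longer overrides, so the baseline erases the effect it was meant to reveal. Such animals need stimulation at their first encounter, in an ON, OFF, ON sequence. But these females will have been nursing for four days. Their parenting is already established, and a few more minutes with pups will add little. I will use the ordinary design.

1. I will habituate each female to the room and tether before testing starts.
2. I will record an unstimulated baseline on each of two days and check that retrieval is steady.
3. Over the next two days, half of each group will get ON then OFF, and half OFF then ON. This balances pup age and postpartum day across conditions. Controls will receive identical light.
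4. For each test, I will move the litter to a warm box, place two of her pups opposite the nest and film five minutes from first snout contact. I will stop at once if a pup is bitten, and return the litter promptly afterwards.
5. I will score pups retrieved, retrieval latency and time in the nest with pups, blind to group. Females that fail to retrieve will stay in, with censored latencies.
6. I will test the group-by-light interaction, accounting for order and repeated measures, and check locomotion, expression and fibre placement.

If the effect is small, I will report that it is small in nursing mothers, without extending the conclusion to inexperienced females. The schedule I send today will start with baselines.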